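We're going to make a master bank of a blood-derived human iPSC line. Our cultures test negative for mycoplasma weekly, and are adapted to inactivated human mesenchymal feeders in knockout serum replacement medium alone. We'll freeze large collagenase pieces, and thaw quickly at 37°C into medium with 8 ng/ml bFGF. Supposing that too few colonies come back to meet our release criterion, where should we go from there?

Most people would suspect mycoplasma, but your weekly testing makes that unlikely.

I'd examine the two aids to survival that you've taken from general practice. Such measures earn their reputation in a particular environment and can work against you in another, where they escape scrutiny because everyone trusts them. Yours are the large pieces and the bFGF. Both can lower the count on these feeders, so you could keep rejecting banks of a healthy line.

In this system without added bFGF, Accutase single cells give more colonies after thawing than collagenase clumps, and ROCK inhibitor isn't required. The reason is probably a mix of more starting units and better cryoprotectant access. Separately, bFGF suppresses single-cell recovery here in a dose-dependent way, so change both things.

Use 1 ml of Accutase per well of a six-well plate at 37°C until the colonies disperse readily, at around nine minutes. Dilute with 4 ml of medium, strain, pellet, and freeze one well per vial. Recover on fresh feeders with no bFGF at any point. As the evidence is thin, compare day 12 colonies per harvested well against your current method, and confirm markers and karyotype before release.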